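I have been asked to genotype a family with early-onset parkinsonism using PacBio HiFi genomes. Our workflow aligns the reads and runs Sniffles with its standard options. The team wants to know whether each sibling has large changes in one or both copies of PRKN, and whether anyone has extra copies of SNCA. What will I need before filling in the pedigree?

My worry is the sibling who comes back with exactly one deletion. On Nanopore data, Sniffles 2.2 can keep one PRKN deletion and lose a larger one on the opposite allele to its coverage filter. Whether HiFi reads fare better is something I need to test, so a sample with a known large variant goes through first.

Next I will make two call sets per alignment, one standard and one with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. Those options retrieve the deletion in Nanopore reads. I cannot take every extra call to be real, so each needs a depth change and reads across its junction.

I also want IGV views and depth plots of both genes with their flanks. Relative to diploid sequence, 0.5 suggests one copy, 1.5 three and 2 four.

An empty SNCA result will not reassure me. Large gains there show in Nanopore depth but remain uncalled even after retuning or NGMLR realignment, whereas optical genome mapping finds them.

I will reserve cells for mapping and leave each sibling's genotype blank until all clear depth shifts are accounted for.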